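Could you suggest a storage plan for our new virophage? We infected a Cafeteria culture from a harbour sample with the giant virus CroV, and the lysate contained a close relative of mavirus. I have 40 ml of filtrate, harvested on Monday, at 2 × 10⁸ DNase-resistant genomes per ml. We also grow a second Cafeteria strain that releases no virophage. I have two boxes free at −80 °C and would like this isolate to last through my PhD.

Store it inside cells. Free mavirus-like particles reportedly lose all infectivity when frozen, and your harbour culture may release a different mixture next time. The freezing claim comes without measurements, so test a spare aliquot, but refrigerate the rest and start within two weeks.

1. Filter twice at 0.22 µm to remove CroV. Add several doses to your second strain, without CroV, so that cells survive while the virophage integrates.
2. For a week, transfer 1 ml into 20 ml of fresh medium every second day.
3. Run polymerase B qPCR on washed cells, and choose a culture with 0.1–0.3 copies per host genome.
4. Seed several plates at 0.3 cells per 200 µl well, and screen a week later.
5. Cryopreserve positive clones and the unmodified strain by a tested protocol. Keep CroV at 4 °C, renewing it every few months.

For recovery, infect thawed, expanded cells with CroV at a multiplicity of infection (MOI) of 0.01–0.1, and filter twice after lysis. Expect little virophage, so amplify once in unmodified cells, with virophage at MOI 0.01 or lower and CroV at 0.1. Rehearse this with one vial and sequence the product before trusting the others.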